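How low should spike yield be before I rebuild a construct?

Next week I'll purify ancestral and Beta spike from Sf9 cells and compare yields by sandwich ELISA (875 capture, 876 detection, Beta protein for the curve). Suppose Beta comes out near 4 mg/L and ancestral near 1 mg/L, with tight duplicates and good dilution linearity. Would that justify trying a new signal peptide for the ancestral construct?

You could end up rebuilding a construct that works perfectly well. That antibody pair underreads purified insect-cell ancestral spike by about a factor of four on a Beta curve, so equal yields would give just the numbers you describe. Duplicates and linearity can't warn you, since every dilution is off by the same factor.

Set up an ancestral curve from the start. Get intact, purified protein of each variant, prepared like your samples and never heat-stressed, and establish the concentrations by A280. Titrate both in duplicate alongside your samples, and read each sample against its own variant. Confirm recovery using another preparation whose concentration you know.

If you have older ancestral-only results, calculate r by dividing the ancestral standard's apparent concentration on the Beta curve by its A280 concentration. Provided r holds steady across dilutions and preparations, divide those old results by r.

If the gap closes with the matching standards, keep your construct. If ancestral yield is still too low for your needs, go ahead and try the signal peptide.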